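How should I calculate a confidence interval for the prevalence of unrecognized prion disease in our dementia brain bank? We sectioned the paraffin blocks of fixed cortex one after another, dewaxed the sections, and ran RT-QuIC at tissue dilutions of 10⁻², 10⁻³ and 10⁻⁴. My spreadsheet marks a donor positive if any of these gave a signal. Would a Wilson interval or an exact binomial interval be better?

Either works, but your numerator may be inflated. In some laboratories, prion-free dewaxed brain reacts at 10⁻² or 10⁻³, and your rule counts those reactions. Consecutive sectioning can also transfer seeds, which may survive retesting when random signals fade.

Recut the reactive donors, trimming each block with an unused blade and sampling with a second. Titrate known positives and dozens of matched negatives cut likewise. Then score every donor at the single dilution that best distinguishes those controls, beginning with 10⁻⁴ tissue (1:1,000 from 10% homogenate). Calculate your interval from the revised count.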